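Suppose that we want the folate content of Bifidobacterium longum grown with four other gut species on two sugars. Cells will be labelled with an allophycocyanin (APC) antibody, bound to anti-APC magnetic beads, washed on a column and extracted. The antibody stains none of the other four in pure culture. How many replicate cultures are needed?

Cross-reaction is the obvious worry, but the pure-culture staining answers it. Less secure is the assumption that everything collected with a cell is part of that cell. A method that cannot separate close neighbours credits one with the other's contents. In microscopy, a protein on one membrane pit can thus appear to belong to a different pit next door.

Here, bacteria stuck to B. longum could inflate its folate content in every replicate, and a sugar that encouraged sticking would seem to encourage folate accumulation.

Even a specific antibody brings down attached species with Lactobacillus acidophilus, where trypsin can release them while sparing fluorescence and capture. For B. longum, test this before choosing a replicate number. Split a bead-bound sample, wash away any serum, and give half 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. Plating and sequencing should show fewer foreign cells, with target recovery holding. If so, estimate the variance, and hence the replicates, from digested preparations.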